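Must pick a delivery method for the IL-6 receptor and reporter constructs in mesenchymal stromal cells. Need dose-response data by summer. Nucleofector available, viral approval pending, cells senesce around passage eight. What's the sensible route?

I'd nucleofect now, since a first dose-response needs only a few days of expression and viral approval could slip. Bank plenty of cells at passage two or three and run experiments by passage five.

For human cells, start with 500,000 cells and 2 µg of endotoxin-free DNA per 100 µl, using U-023 with the MSC kit on a Nucleofector 2b, or FF-104 with P1 solution on a 4D. Check efficiency and survival with GFP first. Try one part receptor to four parts reporter, plus a little Renilla control if you're using firefly luciferase, and get the cells into warm medium promptly.

Split one pooled transfection across all doses. After 24 hours, rest the cells in low serum for four hours, then give 0.01 to 100 ng/ml IL-6 for about six hours. MSCs secrete their own IL-6, so wash before dosing and include tocilizumab wells to reveal autocrine background.

Transient expression can greatly understate sensitivity, probably through uneven copy number, which adjusting DNA amounts won't remove. This may not apply to IL-6 in MSCs, so if sensitivity matters, also nucleofect early cells with the receptor in a Sleeping Beauty transposon plus transposase. Select for about ten days, skip cloning to save passages, then transfect the reporter and compare EC50s.

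If survival is poor, try less DNA or a lipid reagent such as Lipofectamine Stem. If the reporter is weak, measure phospho-STAT3 after 15 to 30 minutes. Lentivirus is better for differentiation or other long experiments, so keep that application moving.

Unless you're studying the receptor construct itself, you could also skip it and add soluble IL-6 receptor, which signals through the cells' own gp130.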